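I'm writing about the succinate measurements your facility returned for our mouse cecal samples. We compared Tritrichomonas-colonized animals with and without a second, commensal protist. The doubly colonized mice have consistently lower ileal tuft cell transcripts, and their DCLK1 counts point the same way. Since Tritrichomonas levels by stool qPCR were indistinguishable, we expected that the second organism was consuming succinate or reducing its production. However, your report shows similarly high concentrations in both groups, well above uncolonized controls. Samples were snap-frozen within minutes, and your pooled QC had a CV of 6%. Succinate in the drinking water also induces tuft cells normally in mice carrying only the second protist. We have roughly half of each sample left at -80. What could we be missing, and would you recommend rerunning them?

I wouldn't rerun them. A 6% CV, rapid freezing and clear separation from uncolonized controls all support the measurements. The likeliest gap is that the doubly colonized mice carry less Tritrichomonas than their stool suggests. A competitor such as Entamoeba muris can lower cecal burden without changing fecal copies, and cecal burden is the better guide to ileal tuft cell transcripts. Cecal succinate follows burden only loosely, so it can stay high despite a weaker response.

I would proceed as follows:

1. Use your remaining cecal material for absolute Tritrichomonas qPCR, ideally about 150 mg, bead-beaten before and after five minutes at 95°C. Ileal contents are unreliable for this assay. Plot each mouse's tuft transcripts against cecal burden, accounting for sex. Lower burden with both groups on one line would support displacement without proving cause. A gap at comparable burdens suggests another mechanism.
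2. If burden doesn't explain it, measure succinate in contents from the last 5 to 10 cm of small intestine, using an isotope-labeled internal standard. Lower succinate with equal burden would revive your production or consumption hypothesis, at a different site.
3. If both match, give doubly colonized mice 150 mM succinate for a week. Your drinking water result argues against general suppression, but a high dose could mask reduced sensitivity, and inhibition might require both organisms. Rescue suggests insufficient stimulus at the epithelium, while failure suggests inhibition. Lower doses can then test sensitivity.

Ileal contents are scant, so confirm the minimum sample mass with us first. Collect at a consistent time without fasting, weigh and freeze immediately, and keep adjacent tissue for DCLK1 counts. Leave any spare cecal material frozen for broader metabolite profiling if these measurements don't explain the difference.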